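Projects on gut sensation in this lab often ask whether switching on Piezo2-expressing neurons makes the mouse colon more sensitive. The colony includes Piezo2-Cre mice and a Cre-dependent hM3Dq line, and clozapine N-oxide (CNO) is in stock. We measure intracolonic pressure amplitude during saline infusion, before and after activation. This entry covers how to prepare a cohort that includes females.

1. Choose Piezo2-Cre animals without the hM3Dq allele. In double-transgenic females, CNO doses that males tolerate cause labored breathing or death. Neither dose reduction nor intrathecal delivery has given a usable window, and adding virus leaves the hazard intact.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject four sites in the colonic muscle along 1 cm, about 3 cm from the anus, avoiding the lumen and vessels. This targets the receptor to colonic afferents.
3. Wait two months so that expression develops.
4. Record a baseline, give 2 mg/kg CNO intraperitoneally, and record again within one to two hours. Pilot this timing, because it comes from transgenic males. Watch the first animals' breathing, since the safety evidence is limited.
5. Check for mCherry in T13–L2 and L6 ganglia, and its absence from L4, to verify targeting.
6. Run males as positive controls and test the sex-by-treatment interaction. Females may show no hypersensitivity despite good expression, which alone does not justify more CNO.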